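A pull-down assay is meant to measure how much of the signalling protein Rho is active in cells. In blood vessel lining, however, the regulator DLC1 can suppress activation at the bottom membrane while the cell's total stays high. Only imaging that membrane separately exposes the effect.

In general, a measurement of the whole understates an event restricted to one part.

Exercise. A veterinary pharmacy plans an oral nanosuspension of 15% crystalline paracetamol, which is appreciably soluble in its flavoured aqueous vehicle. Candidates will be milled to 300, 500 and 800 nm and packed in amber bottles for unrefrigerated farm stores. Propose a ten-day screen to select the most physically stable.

Solution. The customary measure, mean size by dynamic light scattering, also represents a whole population. Unchanged nanoparticles take the place of Rho elsewhere in the cell, and a few growing crystals are the local event. Stability could be overstated, especially as those crystals may settle before being measured. Azelaic acid forms needles behind acceptable readings, although the same outcome in paracetamol needs checking.

Put microscopy ahead of selection. Search fresh, undiluted, redispersed samples at 200× and 500× for needles or other new crystals exceeding 2 µm, and record any such batches as initial failures. Seal the remainder, store them for ten days at room temperature and 40 °C, and search again. Compare mean sizes only among those that pass, and be prepared to lose the 300 nm candidate, because fine milling and warmth both favour ripening.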